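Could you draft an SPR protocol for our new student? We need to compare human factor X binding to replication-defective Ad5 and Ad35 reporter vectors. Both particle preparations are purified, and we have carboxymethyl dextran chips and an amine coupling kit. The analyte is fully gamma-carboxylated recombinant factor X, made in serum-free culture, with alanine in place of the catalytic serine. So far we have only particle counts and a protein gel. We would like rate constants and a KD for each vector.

You can run a standard kinetic comparison. The case that needs extra preparation is plasma-derived factor X (FX), where traces of active factor Xa can distort results for certain adenovirus types, and the stock is therefore treated with GGACK first. Your recombinant protein lacks the catalytic serine. Even if some were cleaved to the Xa form, it would not be a working protease, so an inhibitor would have nothing to do.

1. Dialyze the protein and each vector separately in the cold room against 10 mM HEPES, pH 7.4, with 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. The calcium is essential for binding through the Gla domain.
2. Read the protein at 280 nm. A 1 mg/mL solution is 17 µM and gives about 1.16 in a 1 cm cuvette.
3. Couple each vector to its own flow cell in albumin-free coupling buffer, keeping one cell as a reference. Choose the lowest loading that gives a usable signal, within roughly 300–5,000 response units. Take care here, because crowded surfaces encourage rebinding and transport limitation.
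4. Switch to running buffer, made from fresh dialysis buffer plus 0.1% bovine serum albumin and 0.05% polysorbate 20.
5. Scout the concentration range for each vector, allowing for a KD below 1 nM. Then choose four or more concentrations spanning it, and repeat one.
6. Inject these and buffer blanks at 50 µL/min. Lengthen one dissociation if the signal falls slowly.
7. Between cycles, apply running buffer with 3 mM EDTA in place of calcium and magnesium for two minutes, then re-equilibrate for one minute.
8. Subtract the reference and blanks, fit each series globally to a 1:1 model, and divide koff by kon to obtain KD.

If the model fails, have your student check aggregation and mass transport before quoting any constants.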